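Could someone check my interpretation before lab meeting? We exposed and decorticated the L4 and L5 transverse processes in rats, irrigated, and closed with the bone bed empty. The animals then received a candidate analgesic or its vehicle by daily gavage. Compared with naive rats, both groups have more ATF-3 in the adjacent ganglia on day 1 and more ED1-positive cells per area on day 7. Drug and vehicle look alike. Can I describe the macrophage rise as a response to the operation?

**Best answer:** Ganglion macrophage counts can reflect both an operation and any absorbable material left nearby. This matters when every operated animal receives a carrier such as a buffer-soaked collagen sponge, which can recruit macrophages to neural tissue without apparent contact. ATF-3 cannot settle the cause in those experiments, since surgery without the sponge can raise it equally with less macrophage buildup. A separate group with no implant is then needed.

Your rats, however, were closed with the bed empty and dosed by mouth. There is no carrier to account for, and your vehicle group already supplies the operation without an implant.

So yes, go ahead. Subtract naive from vehicle to estimate the response to the procedure, and subtract vehicle from drug to estimate the treatment effect. Give a confidence interval for each, analyzing ATF-3 and ED1 separately. You can write that the operation increased neuronal injury signaling and ganglion macrophage density, with no detectable effect of the analgesic at the times sampled.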